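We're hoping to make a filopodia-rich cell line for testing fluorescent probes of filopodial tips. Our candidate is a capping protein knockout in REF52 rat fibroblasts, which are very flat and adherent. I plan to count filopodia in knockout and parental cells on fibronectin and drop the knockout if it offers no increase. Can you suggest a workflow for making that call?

Don't drop it on the fibronectin count alone. In mouse NIH 3T3 cells, this knockout yields numerous filopodia on bare glass or poly-L-lysine, while fibronectin hides them and the cells develop extra stress fibers and adhesions. Whether that carries over to REF52 is something you would have to check.

1. Do your planned count. If the knockout clearly has more filopodia, keep it and use fibronectin.

2. Otherwise, seed both lines on fibronectin and plain glass in parallel, with one serum concentration and one plating time.

3. Record movies to verify that the projections extend outward. Retraction fibers on loosely attached cells look much the same in stills.

4. Rinse and fix with care, add phalloidin, and work out the knockout's increase over parental cells on each surface.

5. A greater increase on glass means that fibronectin masks the phenotype, so continue with both surfaces. An equally clear increase on both means that fibronectin is adequate.

6. If neither shows an increase, remember that glass picks up matrix proteins. Repeat on poly-L-lysine, and shelve the line as negative on those three surfaces only if that also fails.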